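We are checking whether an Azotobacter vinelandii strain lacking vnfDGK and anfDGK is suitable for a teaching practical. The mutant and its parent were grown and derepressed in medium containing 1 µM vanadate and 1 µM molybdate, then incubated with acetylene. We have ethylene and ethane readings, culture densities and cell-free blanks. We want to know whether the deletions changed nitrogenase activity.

The usual analysis compares normalized ethylene rates and assigns the mutant's activity to ordinary Mo nitrogenase. That assignment can fail in rigorously Mo-depleted medium with vanadate. There, the mutant accumulates NifDK, plausibly carrying the vanadium cofactor, and can match its parent in both ethylene output and ethane fraction.

Our cultures received 1 µM molybdate throughout. This supplies NifDK with its normal cofactor and represses the alternative systems even when vanadate is present, so we will use the usual analysis.

We will subtract the blanks, convert ethylene readings to nmol per vial, and divide by incubation minutes, culture volume in mL and OD600. We will then report the ratio of mutant to parent rates with a confidence interval, treating independent cultures as replicates.

Both strains should give roughly 14 nmol/min/mL at OD600 1, with ethane likely below detection. If the interval excludes a loss large enough to matter in class, we will adopt the mutant and describe its activity as that of Mo nitrogenase.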